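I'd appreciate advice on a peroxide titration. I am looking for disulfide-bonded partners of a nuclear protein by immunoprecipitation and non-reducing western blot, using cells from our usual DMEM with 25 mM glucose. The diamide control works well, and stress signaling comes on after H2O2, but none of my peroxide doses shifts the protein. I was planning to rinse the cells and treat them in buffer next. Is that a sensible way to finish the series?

Change how you grow them first. Glucose-rich cells may erase disulfides quickly through NADPH-dependent reduction, and a last-minute buffer swap is unlikely to overcome that. Adapt some to 5.6 mM glucose DMEM, testing both overnight and a few days, then repeat the titration in that medium with early harvests. Run your usual cultures beside them, each with a no-peroxide control. For p53, expect low glucose to lift a nearly absent signal to about the diamide level. Support beyond that protein is lacking, so your side-by-side blot is the check.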